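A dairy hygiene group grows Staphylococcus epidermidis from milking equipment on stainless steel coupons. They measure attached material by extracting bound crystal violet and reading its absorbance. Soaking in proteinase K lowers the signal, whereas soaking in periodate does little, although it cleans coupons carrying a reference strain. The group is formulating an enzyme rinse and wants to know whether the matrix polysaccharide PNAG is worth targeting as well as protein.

Begin with what the stain measures. It reports material that stays attached, so a reagent lowers the signal only if its target supports the film and the reaction destroys that support. An unchanged signal can mean that either condition failed.

Periodate may fail the second condition. It opens sugar rings, but cutting the backbone takes further hydrolysis, which probably explains why some PNAG-dependent films survive it. Success on the reference cannot guarantee success on another strain.

Next, suppose a film needs both PNAG and protein. Destroying protein is enough to release it, so it could give exactly the readings in hand. So could a film that needs protein alone. Separating them requires a reagent that cuts PNAG chains, and dispersin B does that. The procedure follows.

1. Wash replicate coupons whose biomass is well above background. Include sterile blanks and known PNAG-dependent and independent films.
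2. Immerse one set in dispersin B at 20 µg/ml for 30 minutes at 30°C.
3. Immerse another in proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C. Give each treatment its own buffer control.
4. Stain and subtract blanks. Treated/control is the fraction remaining, so percentage removal is 100 × (1 − treated/control). Compare it with replicate spread and the known films.
5. Boil equal cell amounts in 0.5 M EDTA for five minutes, digest the supernatant with proteinase K, and dot blot with anti-PNAG antibody.

If both enzymes release the film, both components are targets. If only protease does, a negative blot supports PNAG independence, while a positive blot shows PNAG without a proven structural role.

These conditions come from plastic plates, where periodate resistance appears in some labs and not others. Check it on steel by adding coupons in 10 mM periodate, 50 mM acetate, pH 4.5, for two hours at 37°C, and looking for blot-positive films that survive it but yield to dispersin B.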